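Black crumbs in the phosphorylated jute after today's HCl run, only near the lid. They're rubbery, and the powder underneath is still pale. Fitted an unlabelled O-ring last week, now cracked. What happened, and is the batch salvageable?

The crumbs are almost certainly bits of that O-ring, and the batch is very likely salvageable. Charred jute would be brittle or powdery, whereas rubbery pieces right under a cracked seal point to the seal. It may have been nitrile or another rubber that stands up poorly to HCl, though a pinched or wrongly sized ring can also break up. To confirm, rinse a crumb and compare it with a sliver of the ring under a lens.

Purge the vessel through the scrubber and open it in the hood. Don't stir or tip out the powder, as that would mix the crumbs in. Lift them out with plastic tweezers, discard the top few millimetres nearby, and spread the rest in a glass dish over white paper to find any stragglers. Do this before grinding or sonicating, which would make the rubber much harder to remove.

Then wash as usual, keeping this batch separate. If it stays pale, with no specks, oily film or unusual colour in the washings, carry on. Comparing its FTIR spectrum and charge with a good batch is enough for routine work. Traces of rubber additives could escape both checks, so make fresh material for biological or trace-metal studies.

The seal may also have leaked, leaving the jute underhydrolysed. Disperse a small washed portion, and if it is coarser than usual, dry the rest and give it another short exposure once the vessel is fixed. Check nearby fittings for corrosion and tell whoever looks after the rig.

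Before the next run, clean the groove and fit a correctly sized ring rated for your HCl conditions. FFKM or FEP-encapsulated is the safest choice, and a suitable FKM grade is often adequate at room temperature. Leak-test with nitrogen, and bin any other unlabelled spares.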